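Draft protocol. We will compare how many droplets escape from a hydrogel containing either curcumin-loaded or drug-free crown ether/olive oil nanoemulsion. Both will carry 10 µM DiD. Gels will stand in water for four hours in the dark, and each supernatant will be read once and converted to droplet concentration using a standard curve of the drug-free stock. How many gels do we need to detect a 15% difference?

Comments. Photobleaching is the usual objection, but darkness and a single reading dispose of it. Before counting gels, consider that one calibration serves two preparations, in one of which the dye has an extra neighbour. A treatment that changes the yield of a reporter creates a systematic error, which replication only makes more convincing. Yeast pheromone does this by raising fluorescent protein per cell generally, so that even unregulated promoters look reproducibly induced.

Your counterpart is curcumin, and its bias happens to run downward. The drug-free curve would undercount loaded droplets, suggesting that the gel holds them back.

Although spectrally far from DiD, curcumin dims it in these droplets, while leaving the homologous DiR about as bright as before. This is unexplained and only thinly documented, so no ready correction exists. Settle the reporter before the sample size.

1. Make loaded and drug-free emulsions with DiR and with DiD, holding oil, cosolvent and processing constant.
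2. Resuspend and read triplicates, neat and diluted twofold to 1:16, at fixed gain.
3. Keep a dye whose blank-subtracted signals match within the spread of independent batches. Failing that, give each formulation its own curve.
4. Run pilot gels with that readout, and calculate the number needed from their variance.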